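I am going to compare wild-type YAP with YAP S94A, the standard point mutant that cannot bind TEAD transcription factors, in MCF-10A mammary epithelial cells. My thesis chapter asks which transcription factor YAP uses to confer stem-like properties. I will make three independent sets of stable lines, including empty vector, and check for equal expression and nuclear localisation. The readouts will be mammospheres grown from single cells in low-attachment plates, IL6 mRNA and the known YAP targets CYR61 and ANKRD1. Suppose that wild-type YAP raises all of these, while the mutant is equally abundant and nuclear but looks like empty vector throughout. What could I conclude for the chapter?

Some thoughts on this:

A mutant that behaves like empty vector would show that something YAP needs has been lost, but how firmly can I name it? Could the protein simply be scarce or misplaced, or the lines unusual? Equal abundance, nuclear localisation and three independent sets make those explanations unlikely. Could S94A retain a little TEAD binding? It might, but that would complicate a mutant that still worked. With no response at all, any leftover binding is evidently insufficient.

Is TEAD binding the only thing the substitution disturbs? Serine 94 makes hydrogen bonds at the main TEAD interface, which explains why the mutation works. That does not establish that every other interaction survives. Another partner could use the same surface, or depend on the assembled YAP–TEAD complex. Would a partial loss of such a partner matter? It could, because founding a sphere is a threshold event and IL6 can reinforce its own expression through inflammatory feedback. A modest defect might then look like total failure. Normal abundance and localisation would not detect it.

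Do CYR61 and ANKRD1 settle the matter? Their failure to rise confirms that TEAD-dependent transcription is lost, but they would behave that way whether or not TEAD drives the spheres. Every readout falls together under one mutation, and none shows that the mutant still works with another factor. Even if TEAD is required, it might induce a second factor or cooperate with one that selects the stemness genes. YAP does work with AP-1 and SRF, so this is a realistic alternative, and it would produce exactly the same results.

For the chapter, I would conclude that these effects require YAP's intact TEAD-binding surface. I think TEAD involvement is likely, but naming it as the factor that confers stemness, or excluding others, risks overstating the evidence. Depleting the TEADs in cells expressing wild-type YAP would test that requirement independently, and even a loss of spheres there would leave room for an essential partner.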